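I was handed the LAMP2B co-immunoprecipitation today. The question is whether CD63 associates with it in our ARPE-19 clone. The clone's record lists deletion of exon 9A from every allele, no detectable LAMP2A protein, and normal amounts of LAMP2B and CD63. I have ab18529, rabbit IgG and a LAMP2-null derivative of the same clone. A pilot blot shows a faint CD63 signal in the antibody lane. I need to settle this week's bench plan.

Run the ordinary co-immunoprecipitation with ab18529, and read it as a LAMP2B pulldown. I would hesitate in cells that make LAMP2A, because this antibody can collect a good deal of that isoform, bringing its associated CD63 and Alix along. This clone has no exon 9A and no LAMP2A protein, so that route to a CD63 band is closed. A parallel LAMP2A pulldown would tell me nothing.

My steps are as follows.

1. I will grow the clone and its LAMP2-null derivative to similar density, then lyse them on ice in 0.5% NP-40 with protease inhibitors.
2. I will clear the lysates, match their protein concentrations and save some of each as input.
3. I will incubate equal portions in the cold with ab18529 or the same mass of rabbit IgG, then collect them on protein A beads.
4. I will wash every tube identically in 0.15% NP-40 and elute in sample buffer. The portion for CD63 will stay nonreduced if the detecting antibody requires it.
5. I will blot inputs and eluates for LAMP2B and CD63, keeping exposures below saturation. The inputs must show that both lines contain CD63.
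6. I will repeat the experiment with independently grown cultures.

If CD63 consistently comes down above the IgG background, and is missing from the pulldown of the null derivative, I will report that it co-precipitates with LAMP2B in this clone. If it comes down equally from the null cells, it is being recovered independently of LAMP2B. A faint band that passes these controls still counts. I will give the genotype in the legend and describe the result as an association, since a pulldown from lysate cannot establish direct contact.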